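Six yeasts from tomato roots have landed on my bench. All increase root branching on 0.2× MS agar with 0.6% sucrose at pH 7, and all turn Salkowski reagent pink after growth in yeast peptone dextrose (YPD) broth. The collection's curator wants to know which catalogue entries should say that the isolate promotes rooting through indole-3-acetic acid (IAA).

Pink broth won't justify that label. Other indoles react with Salkowski reagent and, more importantly, the roots met these yeasts on MS. Established Trichoderma producers can give no detectable IAA in dilute MS despite plentiful tryptophan, while still promoting branching. I don't know whether yeasts do this, so the comparison between media comes first, for every isolate.

1. I'll grow each in YPD and in the plate recipe without agar. After 48 hours, I'll split the cells into fresh medium with or without 10 mM tryptophan for another 48 hours, keeping uninoculated controls.

2. I'll bring 30 mL of filtrate to pH 3, extract in darkness with 15 mL of ethyl acetate, dry the extract and redissolve it in 50 µL. Medium spiked with IAA will check my recovery.

3. I'll run 5 µL on silica beside indole standards in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1), spray with van Urk and Salkowski reagents (1:3), and heat for seven minutes at 90°C.

4. I'll score probable IAA only where position and colour match the standard and tryptophan strengthens the spot. An off-colour spot that fades with tryptophan points to another metabolite, however well it lines up.

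5. Since a convincing spot can come from an inactive extract, I'll give each extract to Arabidopsis DR5::GUS seedlings for 24 hours and compare leaf and root staining with solvent and IAA controls. Live cultures won't substitute, because a fungus can suppress this reporter in root tips while increasing branching.

An isolate passing only in YPD gets the entry "can produce auxin; production under plant assay conditions not shown". Traces would need mass spectrometry, and living roots might induce production that my flasks miss. For those isolates I'll also try divided plates with a carbon dioxide control to look for volatile effects. Any claim of benefit must wait for a soil test.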